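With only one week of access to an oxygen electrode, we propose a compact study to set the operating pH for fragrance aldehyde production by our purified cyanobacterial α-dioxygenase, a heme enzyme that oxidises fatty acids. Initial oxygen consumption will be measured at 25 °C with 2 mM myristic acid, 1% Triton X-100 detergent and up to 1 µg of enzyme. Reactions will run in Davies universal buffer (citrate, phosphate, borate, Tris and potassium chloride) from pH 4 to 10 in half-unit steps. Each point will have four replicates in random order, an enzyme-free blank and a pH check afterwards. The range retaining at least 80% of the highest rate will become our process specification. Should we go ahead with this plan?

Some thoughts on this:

A universal buffer keeps the ingredients constant, but does that make pH the only variable? Its components change form across the range. Citrate becomes a stronger chelator as it deprotonates, Tris becomes a free amine around pH 8, and borate anion appears around pH 9. One microgram of a roughly 70-kilodalton enzyme in a millilitre would be about 14 nanomolar, so buffer components at tens of millimolar outnumber it a millionfold. Even weak binding could matter, since an inhibitor present at its inhibition constant can halve the rate. Because the interacting species varies with pH, this could shift the peak, and a loss of just over 20% would exclude an otherwise ideal setting. Enzyme-free blanks and pH checks would not reveal it.

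Does substrate availability also change? Myristic acid ionises as pH rises, but 1% Triton is about 16 millimolar, an eightfold excess that should keep it dispersed. Remaining partitioning effects are part of how this formulation behaves. What about background oxygen consumption? A saturated fatty acid barely autoxidises, and blanks and randomisation handle electrode drift, so neither worries me.

Is oxygen uptake the same as aldehyde production? The enzyme makes a 2-hydroperoxy acid, which then decarboxylates, with some potentially becoming hydroxy acid instead. Initial rates also hide slow inactivation. Losing just 2% of activity per minute is barely visible in a short trace, yet leaves about 30% after an hour. The fastest starting pH could therefore give a poorer batch.

I would run the scan but treat its 80% window as provisional. I am unsure whether this enzyme is buffer-sensitive, but fairly sure the scan alone cannot support a specification. Within the electrode week, repeat the apparent peak and points spanning both edges in overlapping single buffers at matched ionic strength. Then measure aldehyde yield over a realistic batch time in the intended process buffer, which needs no electrode, and let those yields fix the limits.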